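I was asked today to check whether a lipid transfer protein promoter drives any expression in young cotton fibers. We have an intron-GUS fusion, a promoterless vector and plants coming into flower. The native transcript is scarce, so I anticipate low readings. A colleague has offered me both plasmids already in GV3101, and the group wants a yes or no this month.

A negative with those stocks could just mean poor delivery. I will start with LBA4404, whose advantage in upland cotton cotyledons is around tenfold over GV3101 and fourfold over EHA105. It seems to beat GV3101 in fibers too, but the evidence is slim, so I will first compare all three there, measuring GUS and the wound marker GhWRKY40.

I also need a positive to mean something. Both LBA4404 and Silwet L-77 stimulate wound transcription. If that could be switching my promoter on, I will try confirming with EHA105 and 0.01% Tween 20.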